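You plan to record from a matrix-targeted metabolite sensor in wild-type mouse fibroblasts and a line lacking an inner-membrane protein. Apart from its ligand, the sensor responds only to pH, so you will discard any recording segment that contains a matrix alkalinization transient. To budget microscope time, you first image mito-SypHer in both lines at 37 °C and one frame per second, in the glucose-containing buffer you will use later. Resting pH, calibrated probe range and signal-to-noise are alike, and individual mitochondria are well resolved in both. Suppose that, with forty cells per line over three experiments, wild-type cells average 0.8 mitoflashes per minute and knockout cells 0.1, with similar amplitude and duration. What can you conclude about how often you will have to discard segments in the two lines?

You counted flashes with mito-SypHer, which reports matrix pH, and pH is the very thing that disturbs your metabolite sensor. That makes the inference fairly direct. The knockout might still have electrical or redox events that produce no alkalinization, but those wouldn't trigger your rule, so you needn't know why it flashes less.

A real pH transient could still go missing on its way to becoming a count. A probe near saturation or a noisier image could conceal it, but resting pH, calibrated range and signal-to-noise match. Fragmented mitochondria could produce small events that vanish in a cell average, but you resolve individual organelles in both lines. Very brief events could fall between frames, yet similar durations and amplitudes give no hint that knockout flashes are slipping below detection. Temperature and buffer also match the planned recordings, and an eightfold gap over three experiments is unlikely to be chance.

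The counts then have to become rejected segments, and here the ratio changes, because a segment with several flashes is only discarded once. If flashes arrive roughly independently and you reject a whole cell's segment for any flash, ten-second segments would be lost about 12% of the time in wild type and 2% in the knockout. For one-minute segments, that becomes 55% and 10%, and for five minutes, 98% and 39%. Clustering in particular cells or bursts would lower those losses. These figures wouldn't apply to single-mitochondrion traces, where organelle number and the spread of each flash also matter.

So expect to discard substantially fewer knockout segments, approaching eightfold fewer when segments are short. For one-minute, whole-cell segments, I would budget about 2.2 minutes of recording per usable minute in wild type and 1.1 in the knockout. Before booking, cut your existing SypHer movies into segments of the intended length and count those containing a flash, which captures any clustering without another experiment. I'm confident about the direction of the difference, and moderately sure of the percentages until you have made that count.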